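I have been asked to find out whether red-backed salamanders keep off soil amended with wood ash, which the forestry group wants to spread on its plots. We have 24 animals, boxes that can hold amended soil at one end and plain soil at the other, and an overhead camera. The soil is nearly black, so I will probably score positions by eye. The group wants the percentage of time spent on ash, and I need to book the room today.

The usual approach would be to watch each animal closely for an hour, but that may mostly tell me where it froze after handling. I could get roughly 50% on ash even if the salamanders later refuse to rest there. That null would be inconclusive, and even a tight confidence interval would apply only to that hour.

I will therefore book 24 hours per run, with infrared lighting overnight, and score one picture every 15 minutes. Thinning the pictures costs little, whereas shortening the run could change the answer.

After dropping positions in a narrow central strip, I will calculate 100 × ash counts / (ash counts + plain counts) for each salamander and test those percentages against 50% with a Wilcoxon signed-rank test.

This reasoning comes from toads on sand, so I cannot assume that a day suits salamanders. I will check that each animal tried both ends, plot hourly and cumulative percentages, and extend the runs if the estimate is still moving. I had better reserve a spare day.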